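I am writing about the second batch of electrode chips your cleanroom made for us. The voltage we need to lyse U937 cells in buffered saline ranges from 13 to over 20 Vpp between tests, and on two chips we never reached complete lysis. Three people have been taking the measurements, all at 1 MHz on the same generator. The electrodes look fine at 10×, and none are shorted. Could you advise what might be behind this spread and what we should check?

My best bet is that the voltage reaching the electrodes varies between tests. A saline-filled array can have an impedance comparable to or below the generator's 50 Ω output, so changes in contact resistance, buffer conductivity or wetted area alter what the cells receive. Measure across the pads with a 10× oscilloscope probe while the chip is filled and running, and use clean spring contacts or soldered leads. Also check that everyone uses the same load setting, since switching between 50 Ω and high impedance changes the displayed voltage twofold for the same output.

Next I would suspect differences in procedure, especially whether anyone stops the flow to watch. In saline at 1 MHz, negative dielectrophoresis can park stationary cells over the weak-field electrode centres, where they survive voltages that lyse cells flowing across the edges. Look for U937 survivors lined up there. Test under continuous flow, comparing outlet with inlet, and fix the speed, since faster flow needs more voltage. The field also falls steeply above the electrodes, and dense or clumped samples are harder to finish. Agree on one buffer batch, cell density, exposure and endpoint. Use fresh cells at each voltage, and compare the voltage for 50% lysis, which is more reproducible than complete lysis.

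The chips themselves could also be responsible, particularly the two that never reached complete lysis. Resist residue, thin metal and broken fingers can all escape inspection at 10× and pass a test for shorts. Compare their impedance at 1 MHz with a good chip in the same saline, and inspect the finger roots at 50×. Survivors confined to particular fingers suggest breaks, while uniformly weak lysis suggests a surface film, which a brief oxygen plasma clean should remove if it is organic. A threshold that rises with use points to fouling or erosion, so rinse promptly and keep the DC offset at zero.

The quickest way to separate these is to have one person test a good chip and both failures three times each, using one cell suspension at one steady flow rate and recording pad voltage. If the chips agree, look to the setup and procedure. If they still differ, send us the failures and a good one, with your readings, so we can check gap width, metal thickness and residue.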